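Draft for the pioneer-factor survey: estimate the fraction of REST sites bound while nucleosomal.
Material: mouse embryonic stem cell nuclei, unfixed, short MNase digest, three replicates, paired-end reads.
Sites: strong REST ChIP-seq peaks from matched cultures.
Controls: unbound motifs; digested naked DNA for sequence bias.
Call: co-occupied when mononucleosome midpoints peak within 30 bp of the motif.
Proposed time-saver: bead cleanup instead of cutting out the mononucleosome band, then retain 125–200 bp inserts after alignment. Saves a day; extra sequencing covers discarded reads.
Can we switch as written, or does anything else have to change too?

A gel slice and a 125–200 bp filter select roughly the same material, and paired-end reads give you the lengths more precisely than a blade does. Beads will carry extra short and long fragments, but you have budgeted for those reads. MNase's sequence preference is addressed by the naked DNA, so neither issue argues for keeping the gel.

What troubles me is treating each site as having one state across the culture. The ChIP peak comes from the copies of that locus that had REST bound. The mononucleosome reads come from the copies that were protected from digestion. Suppose REST occupies open DNA in sixty percent of cells and a nucleosome covers the motif in the other forty. You could get a strong peak and well-centred midpoints, and call the site co-occupied, although no molecule ever carried both. Size selection by either method sharpens that illusion, because it discards the short footprints from the open copies.

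Choosing strong peaks doesn't exclude this, since strong enrichment need not mean nearly complete occupancy. Matched cultures and replicates would reproduce the same mixture, and unbound motifs only show where nucleosomes sit without REST. There is also a risk that some fragments of the right length aren't nucleosomal at all. After a short digest, REST with its corepressors and some untrimmed flanking DNA could yield a similar fragment centred on the motif, which naked DNA cannot mimic, though labs have had mixed results on whether bound REST leaves such fragments. Both errors would make REST look more like a pioneer.

So switch to beads, but change the call to require REST and histone on the same fragment. Immunoprecipitate REST from the digest, elute gently, recapture with an H3 antibody, and apply your length and midpoint rules to fragments enriched over a parallel IgG-then-H3 control. Try the REST pull-down on one preparation first, because the protein may dissociate from unfixed chromatin. If your strong sites enrich over unbound motifs, proceed unfixed; if they don't, crosslink lightly before digestion.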